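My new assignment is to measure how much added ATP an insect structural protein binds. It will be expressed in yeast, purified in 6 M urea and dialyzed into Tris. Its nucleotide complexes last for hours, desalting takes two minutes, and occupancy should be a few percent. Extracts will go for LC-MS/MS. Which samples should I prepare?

Dissociation on the column is the usual fear, but two minutes is little against hours.

I notice instead that I'll be inferring delivery from contents. Contents can get there in other ways, and then delivery is overstated. Bacterial injection assays share this weakness: protein protected inside host cells is scored as injected, though some may belong to engulfed bacteria. My equivalent would be ATP brought along from the yeast, where even traces could inflate a few percent.

Protein made in E. coli can keep ATP and ADP through urea and extensive dialysis, probably from the host. With yeast I can only suspect it, and an ATP-only blank won't test it. I'll prepare protein with ATP, protein never given ATP, ATP alone and buffer alone, desalting and extracting all identically. After correcting for blanks and recovered monomer, I'll subtract the untreated protein's occupancy from the treated protein's.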